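Use compensated D-PCM for unfitted amino acid pKa values

When amino acid pKa values are computed without fitting, using united-atom (UAKS) cavities scaled by 1.2 and a computed water/hydronium reference, the usual IEF-PCM solvent model averages about two units too high. With no fitted offset to absorb it, that bias goes straight into the predictions. The older D-PCM removes most of it and lowers root-mean-square error by roughly 0.5–1 unit, but only with explicit compensation for escaped charge, the electron density outside the cavity.

Better handling of escaped charge is a possible cause. However, IEF-PCM has its own built-in correction, and D-PCM's compensation may simply cancel an offset from the empirical radii and the reference. Either way, treat the settings as a package.

Optimize geometries with IEF-PCM and `6-31+G*`, then run Gaussian 09 single points with `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. In the additional PCM section, put `ICOMP=4` for the compensation, along with `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. Use `6-311++G**` or `6-31++G**`, because the larger `6-311++G(2df,2pd)` usually increases the error. M06-2X is a good functional here. Avoid ωB97X-D, with which compensated D-PCM does worse than IEF-PCM. Compute water and hydronium with the same settings, and include the −1.74 bulk-water term in the pKa. Expect remaining errors of about two units, and larger ones for side chains, where arginine and tyrosine stay too high.

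The gain is established for free amino acids in water, using their lowest conformers, across several functionals and wavefunction methods. Do not assume it carries over to peptides or to other compounds, solvents or cavities. With UAKS scaled by 1.1 and a van der Waals surface, IEF-PCM instead runs about eight units low.

If you move beyond these conditions or change the basis or reference, check several close analogues with known pKa values. Run both solvent models with otherwise identical settings, recomputing the reference in each. If compensated D-PCM is better and accurate enough, use it. If IEF-PCM is accurate enough and D-PCM is no better, keep IEF-PCM. If both are poor, fit an offset and reassess. This check selects a model without identifying the cause.

IEF-PCM remains appropriate for a pKa relative to a close analogue of the same charge type, because hydronium drops out and shared errors largely cancel. D-PCM also loses its lead once an offset is fitted. If you have suitable experimental values, calibrate IEF-PCM or the related C-PCM against them. If you need unfitted amino acid values, use compensated D-PCM.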